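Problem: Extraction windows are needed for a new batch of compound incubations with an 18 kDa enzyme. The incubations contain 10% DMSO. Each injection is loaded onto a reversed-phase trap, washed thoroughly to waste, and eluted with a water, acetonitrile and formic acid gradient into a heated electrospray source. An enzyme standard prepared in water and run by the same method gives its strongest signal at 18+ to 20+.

Assessment: When roughly 5–15% DMSO is sprayed together with a protein, it can lower the charge even under acidic, unfolding conditions, though reports are mixed. Here the trap wash sends the DMSO to waste before the enzyme elutes. Standard and samples therefore ionise in the same mobile phase.

Action: Keep 18+ to 20+ without any correction. Calculate their positions as m/z = M/z + 1.007 from the average mass M, including any expected adduct. Glance at one sample's full envelope as a routine check, and process the batch.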